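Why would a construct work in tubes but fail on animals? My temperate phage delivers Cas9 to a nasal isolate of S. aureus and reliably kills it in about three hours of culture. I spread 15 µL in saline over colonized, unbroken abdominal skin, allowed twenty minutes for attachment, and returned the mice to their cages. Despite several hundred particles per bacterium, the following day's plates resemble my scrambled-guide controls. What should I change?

Most people would concentrate the phage or pick a new guide. Check hydration before doing either. That much saline lasts only about 15 minutes on skin, so it had probably evaporated before your attachment period ended. Infected cells still have to manufacture Cas9 and guide RNA, and drying likely stops them. Extra particles would not solve that.

Keep your dose and switch to a sterile hydrogel, after confirming that it spares both your isolate and your phage. Gently stir the stock into about 40 µL per mouse, spread it across the colonized area under anesthesia, and leave it wet. Let each animal wake alone, away from loose bedding. You want moisture for at least your three hours. If the gel disappears sooner, give every group a non-absorbent cover and sample that at harvest too.

Measure the drop in mean log₁₀ CFU relative to scrambled-guide phage in gel, because wet skin can itself alter growth. The explanation is unproven, and gel may also just improve contact. Running your saline pair alongside will show whether switching helped.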